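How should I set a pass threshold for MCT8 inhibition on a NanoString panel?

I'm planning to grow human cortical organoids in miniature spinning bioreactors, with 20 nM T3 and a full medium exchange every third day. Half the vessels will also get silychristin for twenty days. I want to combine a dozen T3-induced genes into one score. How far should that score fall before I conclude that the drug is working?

Save the spent medium and measure its T3, because reduced hormone loss is what reveals this drug's activity. In brain organoids periodically fed high T3, a few weeks of silychristin drives responsive transcripts above the T3-only level. Combining twelve of them won't rescue a threshold that points downward, and a two- or three-day exposure gives no consistent change.

Add a spinning vessel containing hormone but no tissue. Use 100 µM silychristin from one day before T3, and match cell line, organoid load and volume across cultures. Sample 72 hours after the last exchange, run a T3 ELISA, and subtract each culture's concentration from the tissue-free value. Uninhibited cultures typically remove around four-fifths of the hormone, although your vessels could differ. Test viability too, as damaged organoids leave more behind.

To distinguish the effect from blocked breakdown, include 30 µM iopanoic acid and get LC-MS/MS measurements of 3,3′-T2 and 3′-T1. T2 accounts for over nine-tenths of their total with iopanoic acid, against about two-fifths with silychristin or no inhibitor.

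Pass the run when healthy silychristin vessels consume less T3 than their controls.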